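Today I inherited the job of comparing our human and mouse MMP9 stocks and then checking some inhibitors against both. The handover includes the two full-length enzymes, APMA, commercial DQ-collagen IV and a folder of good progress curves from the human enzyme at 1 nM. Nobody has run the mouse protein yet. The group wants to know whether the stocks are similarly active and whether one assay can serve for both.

I am tempted to copy the existing protocol, since collagen IV is a textbook MMP9 substrate. But this collagen is human, and the enzymes are only about 75% identical. At 1 nM, I should expect the human signal to rise while the mouse signal sits on the blank, even with healthy enzyme. I would end up calling a working stock dead.

Our common assay should therefore use gelatin. After overnight APMA activation at 37°C, I will read 25 µg/ml DQ-gelatin for 30 minutes, diluting around 0.25 nM human and 1 nM mouse enzyme. Within the range where initial rate follows concentration, I will compare (sample slope − blank slope) / enzyme concentration. Inhibitors come only after the uninhibited wells clearly exceed the blank.

Support for the collagen negative is slim, so I will also try both enzymes at 1 nM on 25 µg/ml collagen IV for three hours. If only the mouse-collagen combination fails, I will record that without claiming a mechanism. If the mouse stock fails on gelatin too, I will investigate its activation and quality.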